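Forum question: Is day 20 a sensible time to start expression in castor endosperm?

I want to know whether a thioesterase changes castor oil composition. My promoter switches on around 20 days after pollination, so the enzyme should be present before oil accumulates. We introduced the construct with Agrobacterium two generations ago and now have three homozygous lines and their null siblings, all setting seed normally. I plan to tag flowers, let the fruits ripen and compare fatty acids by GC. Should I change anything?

Best answer: Young castor seeds tolerate injection poorly, and that is what limits early expression in transient oil experiments. When Agrobacterium is injected at 20–30 days after pollination, almost all the seeds abort within 20 days. People using that route wait until about day 40 and still budget for losing half or a little more.

Your seeds inherit the construct, so nobody will be puncturing or infiltrating them. You have no reason to delay expression or to add fruits to cover injection losses. An early promoter is useful here because the enzyme can act from the start of oil filling.

Go ahead as planned. Grow the lines and their null siblings together, tag the flowers, and confirm expression in a few developing seeds. Harvest the rest at matching maturity and compare fatty acid proportions, treating plants as your replicates. Keep your routine notes on seed set and weight. A shift in the same direction across independent lines would be good evidence that the thioesterase is responsible.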